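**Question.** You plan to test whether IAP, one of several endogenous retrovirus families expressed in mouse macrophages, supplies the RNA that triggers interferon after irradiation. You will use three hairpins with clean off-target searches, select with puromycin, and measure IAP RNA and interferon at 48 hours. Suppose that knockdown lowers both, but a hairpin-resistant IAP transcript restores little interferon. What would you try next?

**Model answer.** The design equates everything lost after an intervention with the contribution of its target. Yet an intervention may disturb a second process feeding the same readout, and the two effects are then counted as one. Valinomycin, for example, is added to relieve an enzyme of an opposing membrane voltage, but can also inhibit that enzyme, hiding the expected acceleration.

Here the second process could be transcription of other retroviral families. Losing their RNA would exaggerate IAP's direct contribution and might explain the weak rescue. In human monocytic cells, knocking down one family can lower distant ones, possibly through interferon or NF-κB feedback on their promoters. In mice, this is a suspicion to test.

Before rebuilding the rescue construct, I would measure about five other expressed families, including some with no match to the hairpins. I would test each hairpin separately against a non-targeting control, with and without irradiation, and include no-reverse-transcriptase controls. If others fall, I would attribute the phenotype to reduced expression of several families after targeting IAP.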